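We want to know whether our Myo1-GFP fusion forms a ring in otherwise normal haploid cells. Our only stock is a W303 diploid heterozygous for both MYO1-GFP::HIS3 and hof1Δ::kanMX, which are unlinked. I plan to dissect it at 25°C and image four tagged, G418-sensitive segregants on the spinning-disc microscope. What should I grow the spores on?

With a fragile mutation segregating, it is sensible to ask about the plate, because medium can decide survival even at a mild temperature. In W303, hof1Δ spores die on YPD at 25°C, whereas most survive on synthetic glucose medium. That would defeat anyone who needed those spores or wanted to measure their viability.

You will image only G418-sensitive segregants, however, and these carry intact HOF1. Their deletion sisters may all die without changing where Myo1 sits in the cells that you keep.

Ordinary YPD will do. A quarter of the spores should have the tag without the deletion, averaging one per tetrad, so a dozen tetrads should be ample. Expect about two colonies from each, pick four that are His⁺ and G418-sensitive, and prepare them for imaging in your usual way.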